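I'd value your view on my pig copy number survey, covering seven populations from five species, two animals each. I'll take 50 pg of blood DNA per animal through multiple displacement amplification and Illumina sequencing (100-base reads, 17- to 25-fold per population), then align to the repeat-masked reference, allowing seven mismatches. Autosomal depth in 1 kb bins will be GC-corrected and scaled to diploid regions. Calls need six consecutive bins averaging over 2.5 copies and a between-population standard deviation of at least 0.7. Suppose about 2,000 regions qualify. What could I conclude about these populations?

I'll start in the tube: 50 pg is roughly ten pig cells' worth of DNA, or twenty copies of each locus. If that is pipetted from an extract, sampling alone varies local representation by roughly 20%, and fragments left behind are never recovered.

Next comes multiple displacement amplification. Templates primed early run ahead, damaged ones lag, and some products become chimeras. At this input I'd expect local differences of twofold or more, extending over kilobases to tens of kilobases. Six consecutive bins can therefore share one amplification accident.

Sequencing faithfully counts that distorted pool. Counting noise is only a few percent over 6 kb, and mismapping should mainly affect particular paralogues after repeat masking, so both worry me less. GC correction and diploid scaling remove broad trends but leave random local amplification intact. Combining two animals reduces it by only about 30%.

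Is that enough to pass? A diploid region needs just a 25% excess to reach 2.5, and one population reading four while six read two gives a standard deviation of about 0.76. With a few hundred thousand windows available, fewer than 1% misbehaving would supply the entire list.

I therefore couldn't conclude anything reliable about population differences from these 2,000 regions. Many, possibly most, would be amplification artefacts mixed with real variants. I'd make unamplified libraries, since blood readily yields micrograms of DNA. If that is impossible, I'd run independent amplifications of one animal through the same pipeline to measure false calls, and confirm candidates by digital PCR on unamplified DNA.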